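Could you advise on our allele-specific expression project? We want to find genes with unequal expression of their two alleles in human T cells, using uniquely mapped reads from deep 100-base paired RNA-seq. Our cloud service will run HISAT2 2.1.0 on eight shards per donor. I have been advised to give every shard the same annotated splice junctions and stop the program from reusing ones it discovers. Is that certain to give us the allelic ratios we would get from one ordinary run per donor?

No. It is the right thing to try first, but it hasn't been shown to work, and junction learning is still just the suspected cause.

With default settings, sharding does make some multimapped reads pass as unique. Expect unique reads to rise about 1–2% and secondary alignments to fall by a tenth or so at most, with almost no movement in alignment rate. More usable reads need not mean truer ratios, and you will have to measure whether your ratios shift.

Pick a representative donor and make two unsharded default runs, to estimate noise, plus an eight-shard run. Match the version, index, options and threads per process. Compare unique reads, secondary alignments, positions and allelic ratios. If nothing important differs beyond noise, shard with the defaults.

Otherwise, redo the comparison with `--no-temp-splicesite` and your trusted junction list in every run. Also inspect spliced reads against the unsharded default, since both modified versions could lose unannotated junctions. Adopt the advice if the ratios agree and the junctions you need are retained. If not, use one ordinary run per donor.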